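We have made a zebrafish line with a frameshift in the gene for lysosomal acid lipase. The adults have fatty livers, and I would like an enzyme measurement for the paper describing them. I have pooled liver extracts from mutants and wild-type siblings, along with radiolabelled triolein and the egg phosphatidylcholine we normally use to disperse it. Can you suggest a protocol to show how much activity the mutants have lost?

Order phosphatidylinositol (PI) before you thaw anything. Lysosomal acid lipase (LAL) works poorly without negatively charged phospholipid, so on phosphatidylcholine (PC) alone, other acid lipases could make a true null look normal.

Dry down lipids to give 300 µM triolein and 45 µM PC/PI at 3:1 molar, optionally with 17 µM bis(monoacylglycero)phosphate. Sonicate in 100 mM sodium acetate, pH 4.5, then add 5% fatty-acid-free albumin. Mix with an equal volume of extract containing 50 µg protein, keeping detergent constant. The mouse protocol uses an hour at 37 °C, so check that this suits fish enzyme.

Split each pool among vehicle, 20 µM Lalistat 2 and 20 µM orlistat. Report vehicle minus Lalistat as LAL activity, and give the remainder separately in absolute units. Null extracts should barely respond to Lalistat, while orlistat should suppress most hydrolysis in either genotype.

The masking effect rests on limited mouse evidence. Run 45 µM PC alone alongside to see whether PI widens the gap in your fish.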